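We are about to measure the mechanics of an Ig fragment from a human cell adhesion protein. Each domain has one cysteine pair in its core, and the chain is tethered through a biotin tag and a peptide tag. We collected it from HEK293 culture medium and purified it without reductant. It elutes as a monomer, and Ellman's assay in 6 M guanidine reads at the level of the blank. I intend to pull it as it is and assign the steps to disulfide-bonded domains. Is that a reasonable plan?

The blank Ellman's reading under denaturing conditions is the useful detail. Even with its cores opened, your protein has no detectable free thiols, as expected when disulfides have formed during secretion. Go ahead as planned.

Core pairs cause trouble when a protein folds and is purified with them still reduced, as often happens after expression in bacterial cytoplasm. Peroxide alone then achieves little, and an overnight treatment that includes 1 mM CuCl₂ is worthwhile. Your sample has nothing left to convert, so that treatment would only put side chains at risk.

Count the residues enclosed by each bond, take about 0.4 nm per residue off the contour length that the reduced domain would release, and convert the remainder to extension at your working force. Record in your usual buffer without reductant, using enough force and time to unfold the whole chain. Then calculate the share of unfolding steps that match the shortened predictions. It should be close to all of them, which will confirm your assignment independently of the thiol assay.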